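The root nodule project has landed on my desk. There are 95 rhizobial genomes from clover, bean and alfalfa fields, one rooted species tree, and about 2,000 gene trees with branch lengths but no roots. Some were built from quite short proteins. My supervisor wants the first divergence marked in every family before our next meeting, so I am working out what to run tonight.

Ordinarily I would reconcile at loss/duplication/transfer costs of 1/2/3, but that underprices transfers for rooting, even in habitual gene swappers. I need 1/2/5. Even so, noisy short-protein trees will mislead it, and rampant transfer will send roots out toward the leaves. So tonight I will run minimal ancestor deviation, minimizing root mean square 2d(a,i)/d(i,j) − 1 over leaf pairs, with ancestor a and path length d. Then I will reconcile and count transfers. Families within roughly 0.05 per leaf (0.1 if practically error-free) get the 1/2/5 root. The rest keep tonight's.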